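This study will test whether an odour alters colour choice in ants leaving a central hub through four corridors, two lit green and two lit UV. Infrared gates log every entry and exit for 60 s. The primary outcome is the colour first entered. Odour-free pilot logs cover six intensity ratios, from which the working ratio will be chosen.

We will regress first-entry colour on log intensity ratio by logistic regression and adopt the ratio giving a probability of 0.5. Total corridor time will not determine the setting, because equalising it tends to dim whichever colour retains ants longer until that colour loses first entries. Validation in fresh ants, also over 60 s, requires a confidence interval within 0.40 to 0.60. As retention is unknown for these ants, occupancy will be plotted separately each second and inspected for crossing curves. Odour effects will be estimated against measured odour-free controls.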